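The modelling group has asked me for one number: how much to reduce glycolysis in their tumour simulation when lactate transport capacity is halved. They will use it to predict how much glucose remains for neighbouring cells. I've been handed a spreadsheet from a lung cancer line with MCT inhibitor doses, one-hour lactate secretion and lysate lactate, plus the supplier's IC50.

I'll give them sustained flux at a measured halving of permeability, with intracellular pH unchanged. Dose and lysate lactate can't supply that. Permeability comes from lactate washout: initial rate of intracellular pH rise times buffering capacity, over [H⁺]in[lactate]in. Flux comes from late slopes across 16 hours. Otherwise I could hard-code a temporary dip, or slowing caused by acidity, and invent spare glucose. Lactate build-up might erase the reduction, as in pancreatic lines. Evidence is mixed, though, so ours needs testing: breast and osteosarcoma lines can stay slower, and lactate itself brakes mouse T-cell glycolysis.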